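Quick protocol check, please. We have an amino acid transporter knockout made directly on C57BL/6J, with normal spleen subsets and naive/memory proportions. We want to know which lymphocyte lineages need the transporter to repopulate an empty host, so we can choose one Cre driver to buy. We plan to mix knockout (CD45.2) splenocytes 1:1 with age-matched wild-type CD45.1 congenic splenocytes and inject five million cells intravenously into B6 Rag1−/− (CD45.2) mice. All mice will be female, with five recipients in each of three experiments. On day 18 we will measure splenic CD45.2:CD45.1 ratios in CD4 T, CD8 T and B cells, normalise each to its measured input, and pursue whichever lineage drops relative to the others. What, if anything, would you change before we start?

The hosts share CD45.2 with the knockout, which first makes me wonder about counting host cells as donor cells. However, Rag1-deficient mice make no mature T or B cells, so ordinary gates using TCRβ or CD19 with IgM should exclude them. Using females throughout removes male antigen responses, and rejection across the CD45 allotypes should be slight over eighteen days.

Normal subsets and naive/memory proportions make a large head start unlikely, and normalising to measured input handles mixing error. T cells will proliferate much more than B cells, so an unchanged B cell ratio would say little about their needs during activation. Still, repopulation is the question you are asking, and the assay fits it.

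The two donors, though, are separated by more than the transporter. The knockout is on C57BL/6J, whereas a conventional CD45.1 congenic carries a stretch of foreign chromosome around that marker, potentially other variants, and its own colony history. Any of these could alter competitive fitness.

If that effect were equal in all lymphocytes, comparing lineages would cancel it. I cannot assume so, because B cell persistence, cytokine-driven CD8 expansion and CD4 responses to gut antigens depend on different signals. A modest strain advantage in one could compound over eighteen days and resemble a selective transporter requirement, or conceal one. Input normalisation cannot correct something that develops after injection, and three experiments would simply reproduce it. Since the ranking determines which Cre driver you buy, this ambiguity matters.

I would add one arm to each experiment, with five recipients given wild-type CD45.2 splenocytes, ideally from the knockout's littermates, mixed with the same CD45.1 preparation. For each lineage, I would divide the input-normalised knockout ratio by the corresponding control ratio, then choose the driver for the lineage with the largest consistent deficit. Everything else can stay as written. I do not know that the congenic bias will be large, but I am confident this comparison gives a sounder basis for the purchase.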